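Cdh5-CreERT2 is meant to tag the lining of mouse blood vessels. In placenta, I read, it also tags some trophoblast, the tissue bordering the mother's blood, probably because Cdh5 is active there too. Maternal blood spaces can then be scored as fetal vessels.

Likewise, a two-marker sorting rule that gives glial progenitors from spinal cord gives mostly neurons from embryonic rat dorsal forebrain, since they have the same surface profile. The sorter still reports excellent purity. Both labels have been carried into tissue containing cells they were never checked against.

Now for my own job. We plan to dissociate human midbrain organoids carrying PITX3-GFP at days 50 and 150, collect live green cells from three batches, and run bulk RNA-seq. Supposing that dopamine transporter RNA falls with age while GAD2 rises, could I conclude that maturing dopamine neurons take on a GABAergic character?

My only evidence of identity would be one label, in a tissue whose other residents I haven't surveyed. If two populations share it, a shift in their proportions will read as a change within one. Green non-dopaminergic neurons would be my trophoblast, and re-sorting on GFP would reassure me as falsely as it does in forebrain.

In adult mouse midbrain, Pitx3-eGFP includes transporter-low neurons, about half of them non-dopaminergic, and isolation can take them from around 11% to a majority. Long-projecting dopamine neurons probably survive it badly. For organoids that is only a suspicion, but it could produce my whole result.

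So I couldn't claim a change of character yet. At both ages I'll score GFP, TH and SLC6A3 in intact organoid sections and in sorted aliquots. I'll also sequence single cells, summing per batch only the clusters that co-express TH, SLC18A2 and SLC6A3, keeping transporter-low clusters separate and taking abundances from the sections.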